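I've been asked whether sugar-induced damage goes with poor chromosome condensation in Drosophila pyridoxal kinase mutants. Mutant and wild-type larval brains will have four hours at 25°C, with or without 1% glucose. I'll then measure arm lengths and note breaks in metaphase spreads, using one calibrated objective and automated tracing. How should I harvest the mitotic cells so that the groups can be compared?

Subjective judgement of length would be the first criticism, but automated tracing disposes of that.

The harder matter is that my measurement depends on a state which I impose during preparation. If the biology I'm comparing affects how readily cells enter that state, a difference created at harvest can pass for a difference that was there beforehand.

I would naturally reach for colchicine, and chromosomes keep shortening while cells are held in it. Yet with 1% glucose, around 40% of mutant mitotic cells still have spindles after 90 minutes at 10 µM, unlike cells in my other groups. Unusually stable microtubules may be responsible. If those cells spend less time held in mitosis, their chromosomes could look longer, and I'd report a condensation defect. That length bias is my inference, but the uneven arrest is real.

My harvest will use 1.7 mM tyrosine in all four groups for the full four hours, with 10 µM colchicine for the last 90 minutes. I need 0.31 mg/mL, dissolved in warm saline that cools before the serum goes in. This removes about half the resistance, with no detectable effect on breaks. Pyridoxal phosphate won't do, because its better arrest comes with suppression of the damage. Since some spindles will survive, I'll count them in tubulin-stained parallel brains, and check any length difference in brains given no colchicine, with and without tyrosine.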